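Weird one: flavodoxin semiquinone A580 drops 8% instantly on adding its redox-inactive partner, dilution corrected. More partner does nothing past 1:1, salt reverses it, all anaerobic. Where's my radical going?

Probably nowhere. My bet is that binding changes the flavin's environment and shifts or weakens the semiquinone band. Saturation at 1:1 and reversal by salt fit a tight electrostatic complex, and argue against oxygen arriving with the partner.

The other real possibility is that binding shifts the redox potentials, so some semiquinone disproportionates into oxidised and hydroquinone forms. That needs electron transfer between flavodoxins, so I'd expect a time course that depends on concentration. Less likely, binding lowers the radical's pKa and makes a little anionic semiquinone, which barely absorbs at 580 nm.

To tell them apart, record a difference spectrum from 300 to 750 nm, ideally in a split cuvette before and after mixing. Shifted or reshaped bands suggest a simple binding effect. Disproportionation gives proportional loss across the 580 to 620 nm band and growth of oxidised flavin near 460 nm, which you can check against your spectra of the three redox states. The anion grows near 370 to 400 nm and should be favoured at higher pH. Titrate oxidised flavodoxin too, since a change there shows that the partner perturbs the flavin.

If it's still ambiguous, compare EPR double integrals with and without partner at nonsaturating power, using replicates because 8% is close to the error. If the spins are conserved, use a separate extinction coefficient for the complex.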